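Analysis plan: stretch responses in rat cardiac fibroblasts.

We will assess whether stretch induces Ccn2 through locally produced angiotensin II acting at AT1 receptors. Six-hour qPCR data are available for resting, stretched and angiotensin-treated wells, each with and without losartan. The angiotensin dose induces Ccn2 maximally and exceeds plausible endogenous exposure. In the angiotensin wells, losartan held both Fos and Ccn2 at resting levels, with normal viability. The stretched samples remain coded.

An antagonist can give a false negative when it is validated on one transcript while a more sensitive target stays saturated by residual signaling. Here, losartan blocked Ccn2 itself against an adequate angiotensin challenge, so the standard analysis applies without further titration.

We will compare stretch-induced changes in Ccn2 ΔCt with and without losartan, paired by cell preparation, and report the difference with its confidence interval. Reduced induction will support an AT1 contribution. An interval excluding any meaningful reduction will support AT1 independence under these conditions.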